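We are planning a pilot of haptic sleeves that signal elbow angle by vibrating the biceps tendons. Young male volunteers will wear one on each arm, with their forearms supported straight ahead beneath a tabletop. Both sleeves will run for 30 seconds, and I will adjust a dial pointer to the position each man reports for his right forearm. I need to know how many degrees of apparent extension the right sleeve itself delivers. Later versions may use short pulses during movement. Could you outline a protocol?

Start by changing where the left forearm points. If the two are parallel, hidden and motionless, running the left sleeve lowers the right arm's illusion by roughly a fifth, or 2–3°. Reporting through a dial does not separate the arms, so you would underrate the right sleeve.

For the main measurement, support the left forearm turned outward at a right angle to the right forearm, with its elevation unchanged. Most of its influence goes away in this position, although a slight effect may persist. Incline both forearms 30° above horizontal and set the actuators to 70–80 Hz at about 1 mm. Take a dial reading with both sleeves off, switch them on, and take another at the 30-second mark. The difference is your estimate of what the right sleeve delivers.

Keep the left support exactly there whenever you compare straps, actuators or other design choices. If it moves between conditions, a couple of degrees due to posture could be mistaken for better hardware.

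Because users may hold their arms side by side, the interaction is also worth measuring deliberately. Return the forearms to parallel for a separate block, activate the right sleeve on every trial, and compare trials with and without the left sleeve. Expect the illusion to keep its direction and about four fifths of its size when both are active.

Do not build that fraction into the later versions. It applies to prolonged biceps vibration of still, unseen arms and is not established for brief pulses or moving limbs. For those versions, repeat the on and off comparison in the posture of actual use. Give each volunteer both conditions in random order with rests, and include enough volunteers to resolve a difference of about 2°.

For this pilot, build the sideways support first and rate the right sleeve with it in place.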